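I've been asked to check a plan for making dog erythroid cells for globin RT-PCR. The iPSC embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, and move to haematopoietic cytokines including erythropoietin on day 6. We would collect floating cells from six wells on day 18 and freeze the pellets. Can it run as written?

There is one collection, long after induction, which makes me think of things that come and go before anyone looks. For that to hurt, the thing I want has to decline while I wait.

The CD34+CD45+ progenitors in these cultures do exactly that. They show up on days 6–7 and can vanish, for unknown reasons, by day 9, so anyone after them should harvest around day 7 and bracket daily.

But my target is erythroid cells. Round cells keep accumulating until day 18 and become overwhelmingly erythroid, so there is no early peak for me to miss. I'll approve the plan and collect the floating cells on day 18.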